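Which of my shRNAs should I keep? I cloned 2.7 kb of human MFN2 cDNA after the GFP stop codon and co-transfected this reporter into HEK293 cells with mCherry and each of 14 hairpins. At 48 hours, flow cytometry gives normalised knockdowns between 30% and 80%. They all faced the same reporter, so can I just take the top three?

Inserts of 1.5–3 kb can understate knockdown, and sites farther from GFP tend to look weaker, so sharing a reporter does not guarantee a fair ranking. Before discarding anything, divide your cDNA into native fragments of about 400–650 bp. Clone each separately, in the sense orientation, directly after the GFP stop codon, keeping sites near that junction. Retest every hairpin against its own fragment, normalising to mCherry and that fragment's empty-vector control. The evidence for this size range is limited, so confirm your three winners on endogenous MFN2.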